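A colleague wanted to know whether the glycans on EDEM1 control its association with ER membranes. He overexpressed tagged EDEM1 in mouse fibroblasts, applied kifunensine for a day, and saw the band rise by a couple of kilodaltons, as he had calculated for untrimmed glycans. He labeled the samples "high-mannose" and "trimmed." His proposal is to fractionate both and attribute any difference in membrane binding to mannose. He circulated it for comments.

The proposal assumes that the two forms differ only in sugar, which the matching calculation cannot establish. A retained signal sequence adds a similar 2–4 kDa and would itself anchor EDEM1 in the membrane. EDEM1 processes that sequence slowly, and its shift after lengthy kifunensine exposure can survive deglycosylation. The evidence is narrow and delayed cleavage is unproven, but it could produce exactly the result he would credit to mannose.

Before fractionating, he should digest both denatured lysates to completion with PNGase F and run them side by side, flanked by undigested portions. If the gap closes, his labels are reasonable. If it persists, the glycan share is roughly the initial gap minus the final one, and the samples differ in something else too.

He should then extract microsomes with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice and pellet them through sucrose, using calreticulin and calnexin as soluble and membrane controls. Increased pelleting needs a 1% Triton X-100 check for aggregates and N-terminal mass spectrometry before he names its cause.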